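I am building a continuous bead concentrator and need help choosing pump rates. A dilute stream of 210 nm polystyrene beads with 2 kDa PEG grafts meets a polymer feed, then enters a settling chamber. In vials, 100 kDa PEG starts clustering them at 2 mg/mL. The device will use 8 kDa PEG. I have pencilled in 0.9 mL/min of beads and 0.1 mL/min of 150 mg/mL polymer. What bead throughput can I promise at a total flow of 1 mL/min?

The usual approach is to rescale the long-chain threshold by coil size or overlap concentration, which gives about 3 or 14 mg/mL. Both badly underestimate the dose for grafted beads like these. Your settings deliver 15 mg/mL, roughly sixfold too little, so the beads would probably pass straight through. Establish the dose before promising a throughput.

1. Multiply your 100 kDa onset by 40–50. This gives 80–100 mg/mL of 8 kDa PEG in the mixed stream. It is already a mass concentration and needs no molecular-weight conversion. It also exceeds overlap, about 50 mg/mL, where dilute formulas fail.

2. Raise the feed to 300 mg/mL. Even a 200 mg/mL feed would only just reach onset at equal flows.

3. Test 0, 40, 60, 80, 100, 125 and 150 mg/mL in vials, at the bead concentration expected after mixing. The multiplier has only thin support from one kind of particle, so your vials must settle the matter. Refine around the first positive, or go higher if none responds.

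4. Score bulk separation and sediment. Short chains should act rapidly, without the strings and branched clusters that long chains can take days to develop. Time the settling so that you can size the chamber.

5. Dilute some sediment below onset and check that it redisperses, as expected for depletion.

6. Work near 20 °C and keep pump heat away from the chamber. With long PEG, warming can disperse flocs and stronger heating can bring them back.

7. Choose a dose comfortably above the measured onset, and set polymer flow to total flow × dose ÷ feed concentration. If 120 mg/mL works, run 0.4 mL/min of polymer and 0.6 mL/min of beads.

Your provisional throughput is therefore 36 mL of bead suspension per hour, down from the 54 mL your draft implies. Confirm that the mixer blends the more viscous feed completely before quoting it.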